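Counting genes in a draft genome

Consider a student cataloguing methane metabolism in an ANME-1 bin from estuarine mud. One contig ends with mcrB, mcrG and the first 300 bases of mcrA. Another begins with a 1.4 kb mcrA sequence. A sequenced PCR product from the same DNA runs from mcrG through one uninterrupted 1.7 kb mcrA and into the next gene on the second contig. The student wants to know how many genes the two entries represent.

Paired entries like these appear when an assembler stops partway through a gene. In ANME-1, a 1.4 kb mcrA can also be an independent, truncated duplicate, which should be suspected when it lies within a contig between XerC/XerD-type integrases. Here, however, it starts at the contig edge, and the sequenced product joins it to the first 300 bases in a single reading frame. The ordinary interpretation is therefore correct. The student should join the contigs using the amplicon sequence and count the two entries as one full-length mcrA in an mcrBGA operon.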